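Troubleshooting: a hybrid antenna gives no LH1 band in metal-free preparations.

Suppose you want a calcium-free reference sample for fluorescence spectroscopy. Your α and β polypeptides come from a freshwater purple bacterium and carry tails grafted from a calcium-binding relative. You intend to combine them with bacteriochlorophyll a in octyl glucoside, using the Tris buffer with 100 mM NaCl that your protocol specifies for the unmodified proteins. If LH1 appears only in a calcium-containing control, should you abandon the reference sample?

The detail to notice is the 100 mM NaCl, inherited from a wild-type protocol. Rhodobacter sphaeroides polypeptides with Thermochromatium tepidum C-termini assemble weakly without calcium at an ionic strength near 0.02 M, and about three times better with it. Near 0.06 M, their calcium-free assembly can become undetectable while some assembly with calcium remains. Your buffer exceeds 0.1 M, so check whether your hybrid behaves similarly. Success with the unmodified proteins cannot answer that.

1. Calculate ionic strength as I = ½Σcz², where c is each ion's molarity and z its charge. Include the buffer and any chelator, and aim near 0.02 M.

2. Prepare a buffer without added salt. One choice is 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving 50 mM Tris, pH 8.5, at an ionic strength of about 0.014 M. Do not substitute phosphate, which precipitates calcium and contributes about 0.12 M at 50 mM and pH 7.5.

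3. Mix the engineered α with its matching β and pigment. Dilute octyl glucoside from 0.9% through 0.75% to 0.64%, following the B820 subunit by absorbance.

4. Divide the mixture into three. Leave one portion alone, bring another to 5 mM CaCl₂ from a 1.0 M stock, and give the third 15 mM NaCl. The last two both have an ionic strength of about 0.029 M.

5. Chill all three to 4 °C and record spectra, looking closely for a small LH1 band.

6. Measure salt tolerance in duplicate reconstitutions with and without 45 mM NaCl, each with and without 5 mM CaCl₂.

If the calcium-free portions still lack LH1, record that none was detected at those ionic strengths. If a band appears, treat any gain with calcium as enhancement and make your reference sample in the low-salt buffer.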